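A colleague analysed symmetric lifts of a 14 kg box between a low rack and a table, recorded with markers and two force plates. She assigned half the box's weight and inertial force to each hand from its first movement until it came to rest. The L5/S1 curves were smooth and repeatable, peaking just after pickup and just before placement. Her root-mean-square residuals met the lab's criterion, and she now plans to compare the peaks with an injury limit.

The comparison should wait, because both peaks fall where her hand forces are least reliable. Weight passes gradually between the furniture and the hands, and a box can start moving while still partly supported. Her model gives the hands everything at once. This tends to raise spinal peaks, by as much as about a quarter, while making pickup peaks early and placement peaks late. The same error recurs in every lift, so repeatability offers no reassurance.

She should split each handling phase into quarters and treat peaks in the first and last as provisional. Next she should inspect the maximum vertical pelvis residual, the artificial force that balances the model. It should remain under 5% of peak net external force. A root-mean-square value can pass despite a brief, large spike.

Her mid-phase loads are more trustworthy, but cannot stand in for the maximum. Not every lab finds the same bias, so she should test for it with instrumented handles instead of subtracting a fixed percentage. She should also confirm that the limit concerns the quantity she calculated, since resultant force differs from compression.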